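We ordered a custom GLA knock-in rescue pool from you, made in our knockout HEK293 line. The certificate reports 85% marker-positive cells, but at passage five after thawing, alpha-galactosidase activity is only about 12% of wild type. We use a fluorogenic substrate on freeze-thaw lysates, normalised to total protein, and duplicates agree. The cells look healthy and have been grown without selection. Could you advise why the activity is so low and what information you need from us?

The likeliest cause is that expressing cells have been outgrown or silenced without selection, although marker positivity doesn't guarantee full GLA expression.

1. Please recheck the marker by flow. If it is well below 85%, sort or reselect, ideally from an early vial, and maintain selection if applicable.
2. If it remains high, blot for GLA alongside wild type. Low protein suggests weak expression or incorrect integration, which may need clones or a redesigned construct. We'll check the junctions and whether the marker has its own promoter, which may suppress an upstream cDNA driven by the native promoter. Re-sorting wouldn't fix that, but a 2A-linked marker could.
3. If protein is normal, repeat the assay near pH 4.6 with a lysate dilution series, and we'll check the insert sequence and any tag.

Please send your lot number, flow plots, culture history, assay protocol and raw readings, including wild type, knockout and blanks. We'll compare these with our release records and discuss rework or replacement if the pool is at fault.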